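A test that relies on one feature reports nothing when its target takes a form without that feature.

In fetal mouse ovaries, bridges between germ cells acquire the marker TEX14 only gradually. Staining for it therefore overlooks many newly made bridges, although an earlier marker, RacGAP, shows them.

In the ocean, the diatom symbiont Richelia is spotted by its orange glow. Some populations are unaccountably red and escape notice on filters, although crushing their hosts on glass reveals their shape.

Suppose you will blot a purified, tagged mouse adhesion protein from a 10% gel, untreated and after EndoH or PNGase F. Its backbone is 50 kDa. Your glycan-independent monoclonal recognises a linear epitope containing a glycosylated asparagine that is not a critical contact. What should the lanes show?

| Target | Feature used | Form at risk |
|---|---|---|
| Bridge | TEX14 | Young |
| Symbiont | Orange glow | Red |
| Protein | Short epitope | Asparagine changed to aspartate by PNGase F |

The chemistry differs, but the error would be the same: something present is scored as missing.

Be prepared for a weak or empty PNGase F lane. Neither glycan independence nor a contact map guarantees binding across the converted site, probably because its new charge disturbs neighbouring contacts. The untreated lane should be positive, and EndoH, which conserves the asparagine, may leave a detectable band or smear. This forecast rests on one antibody against a different protein, so stain the same digests and probe a duplicate for a tag distant from glycans. A 50 kDa band in both would identify a blank lane as failed recognition.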